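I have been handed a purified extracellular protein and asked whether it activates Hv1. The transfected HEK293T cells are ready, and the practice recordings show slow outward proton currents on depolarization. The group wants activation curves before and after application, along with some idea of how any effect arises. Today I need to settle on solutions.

My instinct is to add EGTA against trace zinc, but that is a treatment in itself. In these cells, EGTA or EDTA moves activation about 40 mV negative, and even albumin then does nothing more. A blank result could mean either metal removal or saturated gating.

I will therefore screen without chelator, comparing buffer, protein, 1 mM EGTA and the combination at one pH. If the protein works, I will ask whether its effect survives H140A, which weakens zinc binding, whether it depends on the S3–S4 loop, and whether FRET shows association.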